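To learn whether a drug response requires BRAF kinase molecules to pair, researchers mutate their contact surface. The mutation also weakens binding of certain drugs, probably because that surface is coupled to the drug pocket. A vanished response can therefore exaggerate the need for pairing. Any supposedly selective change can mislead by disturbing something else.

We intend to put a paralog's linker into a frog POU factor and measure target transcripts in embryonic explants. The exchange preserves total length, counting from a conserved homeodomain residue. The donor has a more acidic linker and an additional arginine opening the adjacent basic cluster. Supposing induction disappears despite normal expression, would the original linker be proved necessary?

Again, two elements lie within reach of one edit. The linker stands where the contact surface did, and the DNA-binding cluster where the drug pocket did. The counting rule carries the extra arginine across, so a modest linker defect might appear absolute. This apparently happens in mouse Oct4, which justifies a check in frogs.

Here the side effect is avoidable. Align the clusters end to end with a gap inside the shorter, and splice immediately before each, letting the length change. Run chimeras with and without the arginine beside wild type at matched expression. Necessity is supported only if both fail.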